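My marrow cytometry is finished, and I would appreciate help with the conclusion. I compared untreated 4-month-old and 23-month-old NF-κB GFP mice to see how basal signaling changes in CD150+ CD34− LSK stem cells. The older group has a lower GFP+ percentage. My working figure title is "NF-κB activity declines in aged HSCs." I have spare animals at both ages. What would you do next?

The natural first move is to test the percentages and keep your title. However, they can drop while signaling climbs, possibly because faint activity goes unseen and activated old HSCs differentiate out of your gate. Measure phospho-p65 in fresh LSK cells, plus Il6 mRNA, IL-6R and TLR4 in HSCs. Keep the title only if these fall. Before interpreting GFP, check eight-hour induction with LPS plus Pam3CSK4, and replate colonies from GFP+ and GFP− HSCs at both ages. Higher endogenous readouts, intact induction and a larger GFP+ replating deficit with age support exit, although only fate tracing would establish it.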